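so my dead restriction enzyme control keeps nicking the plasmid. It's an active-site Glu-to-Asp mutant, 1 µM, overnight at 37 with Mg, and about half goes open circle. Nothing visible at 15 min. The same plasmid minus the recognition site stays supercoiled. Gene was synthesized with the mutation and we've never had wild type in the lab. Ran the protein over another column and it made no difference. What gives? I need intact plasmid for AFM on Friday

Your mutant is most likely not quite dead. Asp keeps the carboxylate, and 1 µM overnight can reveal tiny residual activity, cutting one strand at a time. Site dependence and the extra column argue against a contaminating nuclease.

For Friday:

1. Replace Mg with 5 mM CaCl2, which supports specific binding without cleavage for many type II enzymes and also helps DNA stick to mica.
2. Bind for 10 to 15 minutes and deposit immediately. Start around 10 to 50 nM protein, since 1 µM will crowd the surface.
3. Check those conditions on a gel beforehand, alongside untreated plasmid.

If binding is poor in calcium, use Mg with the short incubation, which already looks clean. Longer term, make the Glu-to-Ala mutant.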